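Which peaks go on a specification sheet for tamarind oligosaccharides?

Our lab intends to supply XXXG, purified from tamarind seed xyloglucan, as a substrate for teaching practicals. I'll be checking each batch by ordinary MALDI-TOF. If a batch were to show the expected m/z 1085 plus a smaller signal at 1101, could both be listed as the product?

Best answer: Respot the batch with excess sodium and compare the ratio of 1101 to 1085 before and after. A potassium adduct of XXXG should drop sharply.

Potassium is a reasonable guess, but the spacing alone can't prove it. XXXG carrying one more oxygen has a sodium adduct at 1101.333, and an ordinary TOF blends that with the potassium adduct at 1101.312. This oxidized sugar is found in extracts of germinating Arabidopsis xyl1 seeds. That doesn't establish its presence or absence in a tamarind preparation, which is why I would start with a test costing one extra spot.

If the signal survives, try negative-mode LC-MS/MS next. Your intended product gives [M−H]⁻ at 1061.341. The oxidized version gives 1077.336 and fragments to 941, losing 136 Da instead of the customary 120. You would need standards to turn those signals into a purity percentage.

List 1101 as the product's potassium adduct if sodium chases it away. Otherwise, hold the specification sheet until you have the fragment spectrum.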